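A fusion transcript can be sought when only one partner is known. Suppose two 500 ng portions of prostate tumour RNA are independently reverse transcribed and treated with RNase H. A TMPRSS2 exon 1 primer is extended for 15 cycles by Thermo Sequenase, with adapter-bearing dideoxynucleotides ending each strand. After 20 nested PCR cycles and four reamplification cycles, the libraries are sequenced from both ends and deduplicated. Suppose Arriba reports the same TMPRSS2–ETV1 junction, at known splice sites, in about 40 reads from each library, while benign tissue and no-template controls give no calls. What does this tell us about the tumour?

Extension from TMPRSS2 exon 1 copies whatever lies downstream, and the terminating nucleotide supplies the adapter, so an unknown partner can be amplified and identified. Could the procedure itself have joined the two sequences? Reverse transcriptase can switch templates, and incomplete PCR products can prime on unrelated molecules. Such chimeras, however, tend to be scattered among partners and positions, often at short stretches of shared sequence. To explain this result, they would have to arise in two separate reactions at the same nucleotide, exactly where known splice sites meet. That is very unlikely, whereas splicing of a rearranged gene produces just such a junction.

Misalignment could recur between libraries, but TMPRSS2 and ETV1 are unrelated genes whose reads are readily distinguished. Benign prostate also expresses TMPRSS2 and gives no calls, and the clean no-template controls argue against reagent contamination. The 40 reads need not represent 40 original transcripts, since each cDNA can be copied repeatedly, but the identification rests on the same junction appearing in independent libraries.

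The tumour therefore expresses a TMPRSS2–ETV1 fusion transcript. This is a recognised type of prostate cancer rearrangement, in which the androgen-responsive TMPRSS2 promoter drives expression of the ETS transcription factor ETV1.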